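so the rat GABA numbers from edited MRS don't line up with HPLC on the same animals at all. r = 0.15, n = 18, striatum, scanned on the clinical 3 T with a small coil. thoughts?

I'd first suspect that the MRS noise is as large as the real differences between your rats. A striatum is a few tens of microlitres, against about 27 mL for a human edited voxel, and a small coil only recovers part of that. Healthy rats may differ by just 10% or so. Also, with 18 animals, your r has a 95% interval of roughly -0.34 to 0.58, so moderate agreement isn't excluded.

The quickest test is to split each scan into odd and even ON/OFF pairs and fit the halves separately. If they don't correlate across animals, the MRS is too noisy to track HPLC. Check the HPLC duplicates too, and see whether NAA or glutamate agrees between methods if you have them.

Next is the postmortem rise in GABA, which starts within a minute or two of death. Plot HPLC values against time to freezing and assay batch. Values well above roughly 2 to 3 micromoles per gram are suspicious. Focused microwave fixation is best. Otherwise, freeze rapidly at a fixed interval, and add an internal standard at homogenisation.

The methods also sample different things. Edited GABA+ is roughly half macromolecules, and a voxel large enough for 3 T probably includes cortex, ventricle and GABA-rich pallidum. Check the overlays and dissect the matching block from the same side. Macromolecule suppression would cost signal you probably can't spare.

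For the next run, scan three or four rats twice with repositioning before committing a cohort. Allow 30 to 60 minutes of averaging with frequency correction, hold anaesthesia and temperature steady, and collect tissue immediately afterwards. Then widen the range with vigabatrin, using vehicle and two or three doses between about 250 and 1,000 mg/kg intraperitoneally a day beforehand, which can double GABA or more.

If repeatability stays worse than about 15 to 20%, stick to group comparisons of large effects, or move to a 7 or 9.4 T animal system.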